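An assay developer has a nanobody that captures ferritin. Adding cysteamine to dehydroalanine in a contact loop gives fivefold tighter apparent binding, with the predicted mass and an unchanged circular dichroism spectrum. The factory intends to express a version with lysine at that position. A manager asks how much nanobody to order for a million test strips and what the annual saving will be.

**1. Which binding strength belongs in the forecast?**

The fivefold improvement belongs only to the chemically prepared protein. The forecast should credit lysine with no saving until it is measured, and even the parent's performance is not guaranteed. A forecast based on the adduct must include making and modifying its cysteine precursor, plus activity testing of each batch.

**2. Why might such similar side chains behave differently?**

The chemical route scrambles the alpha carbon into a D/L mixture, whereas cells incorporate L-lysine. Binding could benefit from the D epimer or from a slight loop rearrangement, and the quality checks performed rule out neither. These remain hypotheses, and the frequency of failed transfer is unknown.

**3. What must happen before the order is placed?**

Measure binding curves together for the parent, the adduct, the lysine protein and lysine protein exposed to the same reagents, which checks for a treatment effect. Approve the substitution only if the untreated lysine protein reproduces the adduct's binding behavior. Then determine loading on actual strips and calculate the order from that.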